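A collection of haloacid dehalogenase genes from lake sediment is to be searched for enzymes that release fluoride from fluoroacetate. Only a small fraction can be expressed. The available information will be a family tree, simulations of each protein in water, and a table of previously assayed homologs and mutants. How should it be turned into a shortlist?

Start with how each kind of data arises. An assay label records the behavior of an entire protein. A simulated pocket size describes a few residues without substrate, and a tree summarizes ancestry. Neither summary divides defluorinators from nondefluorinators.

Could active-site sequence suffice? In one homolog pair, copying the active site confers dechlorination alone, and weak defluorination appears when the final 41 residues come too. Motion near the entrance, improved folding and faster general turnover are all candidate explanations, with no clear favorite. A predictor restricted to the active site would score those two constructs identically.

It follows that the input should retain every position. Fit a classifier, such as a random forest, to the labeled alignment with its termini intact.

Next, related entries share most of their sequence, so a model can look good merely by recognizing relatives. Hold out whole clusters, keep mutants with their parents, and require better performance than nearest-homolog ranking.

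Finally, assay about twelve diverse sediment enzymes spanning high and low scores, with controls. If the classifier beats the baseline and concentrates hits, draw the shortlist from it.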